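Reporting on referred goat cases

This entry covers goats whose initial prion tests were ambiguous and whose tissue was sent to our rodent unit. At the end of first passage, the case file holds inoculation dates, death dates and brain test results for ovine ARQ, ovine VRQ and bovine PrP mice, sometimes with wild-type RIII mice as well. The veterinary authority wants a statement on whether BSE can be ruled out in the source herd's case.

Decide from relative transmission efficiency and individual blots together, because BSE sometimes produces scrapie-like 21K in recipients.

1. Confirm that all groups received one homogenate and have their own BSE and scrapie references. Even lines sharing a PrP sequence can respond differently.
2. Record each positive brain as 19K, 21K or mixed, since pooling hides minorities. Any 19K keeps BSE open.
3. Remove negatives lost before day 100, which died too early to be informative.
4. Calculate efficiency as fraction positive × survival score. Mean survival among positives earns 1.00 (under 200 days), 0.83 (200–299), 0.67 (300–399), 0.50 (400–499), 0.33 (500–599) or 0.17 (longer).
5. Mark the case BSE-like when VRQ efficiency falls below both others. This is the central test, because BSE transmits comparatively poorly to that host.
6. Seek mainly diglycosylated PrP in bovine PrP mice, or 19K in RIII mice, as corroboration, because scrapie can also yield 19K in transgenics.
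7. Rule out BSE only when profile and blots both indicate scrapie. Report discordance or universally poor transmission as inconclusive.

Validation is limited, so verify the ranking with your references.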